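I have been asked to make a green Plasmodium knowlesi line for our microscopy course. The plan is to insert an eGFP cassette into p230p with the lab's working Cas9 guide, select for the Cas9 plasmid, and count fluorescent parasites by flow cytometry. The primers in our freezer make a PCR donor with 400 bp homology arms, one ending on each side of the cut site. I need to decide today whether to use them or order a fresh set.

Would longer arms buy me anything? They matter in this parasite when a big deletion pushes the homology kilobases away from a single cut. The edited share of survivors slips gradually with that distance, and by 5 kb on each side, 400 bp arms give poor, unpredictable yields. For a job like that I would order 800 bp arms, which restore much of the loss.

My arms directly flank the cut, however, so there is no loss from distance to restore. In this position, 400 bp already leaves most survivors edited. Extra length would bring the culture back sooner while adding little to the green fraction, and that does not justify rebuilding the donor.

I will amplify it as designed, transfect it with the Cas9 plasmid, and select as usual. The flow count can wait until the parasites have grown back, because donor that has not integrated can produce fluorescence early on. For a uniform teaching stock, I will clone and check for the insertion and for absence of the unmodified site. The freezer primers will do.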